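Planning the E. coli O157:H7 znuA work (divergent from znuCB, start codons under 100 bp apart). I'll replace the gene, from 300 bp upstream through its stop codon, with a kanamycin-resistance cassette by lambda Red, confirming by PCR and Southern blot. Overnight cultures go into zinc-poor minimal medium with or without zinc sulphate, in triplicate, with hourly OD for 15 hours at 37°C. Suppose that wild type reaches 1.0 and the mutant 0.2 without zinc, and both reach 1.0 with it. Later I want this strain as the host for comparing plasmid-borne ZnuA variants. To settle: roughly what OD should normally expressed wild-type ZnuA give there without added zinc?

The obvious reading is that the mutant lacks only ZnuA, zinc bypasses the defect, and a plasmid expressing wild-type ZnuA should restore an OD near 1.0.

That requires znuCB to be intact, and the coordinates rule it out. With the start codons under 100 bp apart, deleting 300 bp upstream of znuA removes the whole intergenic region, including the znuCB promoter, plus at least 200 bp of znuC. The strain loses the transporter's ATPase and normal expression of its permease. Read-through from the cassette cannot restore missing coding sequence.

The planned checks would not flag this. PCR and Southern blot would confirm the deletion as designed, and added zinc enters through other transporters such as ZupT, rescuing either genotype.

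I should redesign the deletion to lie within the znuA coding sequence, sparing the divergent promoter, and confirm complementation before comparing variants. In the strain as planned, ZnuA has no working transporter to deliver zinc to, so expect an OD of about 0.2, the same as empty vector, for wild-type ZnuA and every variant.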